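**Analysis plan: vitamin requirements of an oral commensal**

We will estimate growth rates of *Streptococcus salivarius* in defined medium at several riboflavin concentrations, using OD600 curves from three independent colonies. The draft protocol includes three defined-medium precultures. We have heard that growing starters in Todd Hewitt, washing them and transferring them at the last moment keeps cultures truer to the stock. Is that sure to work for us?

No. Late transfer reduces generations in defined medium, but it has not been shown to improve these assays, and the selection it addresses may or may not occur in this species. The concern comes from *S. agalactiae* NEM316, in which one defined medium enriches mutants of the fatty acid synthesis repressor FabT within three cultures. Such mutants can look normal in culture, so we will decide by sequencing.

We will read *fabT* from our stock and from whole populations after one and three passages, with three replicates per medium. Mutant fraction will be estimated as M/(M + W), where M and W are the mutant and wild-type Sanger peak heights.

If no mutants are detected, the draft protocol will stand. If the stock or Todd Hewitt lines contain them, we will begin again from a verified colony. If they are exclusive to defined medium, we will try late transfer first, harvesting broth cultures at OD600 0.4, washing twice in riboflavin-free medium and inoculating at 0.05. Each growth rate will be reported with its lag, its total generations in defined medium and a comparison of starter and endpoint traces.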